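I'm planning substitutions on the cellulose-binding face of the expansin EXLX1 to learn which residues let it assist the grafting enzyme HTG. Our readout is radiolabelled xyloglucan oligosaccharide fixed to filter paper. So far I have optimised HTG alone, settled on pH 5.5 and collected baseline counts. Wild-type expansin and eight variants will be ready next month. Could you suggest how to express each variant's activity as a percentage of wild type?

First find a pH at which wild type measurably helps, by testing HTG with and without it at 4.5, 5.5, 6.0 and 6.8. EXLX1's contribution tends to be largest at 4.5, intermediate at 6–6.8 and negligible at HTG's optimum. At 5.5, your percentages could have nothing but noise in the denominator.

Use at least triplicates, on both plain paper and the more reactive paper obtained by pretreatment with 6 M NaOH. Read the actual pH in enlarged mock reactions, as storage buffers can move it.

For each reaction, soak 20 mg of paper in 20 µL holding 0.4 µg expansin or matching buffer. Start it with 10 µL holding HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin. Keep it at 22°C. A preliminary time course out to 24 hours will identify an enzyme amount and stopping time that are linear at all four pH values.

Quench with formic acid. Wearing face protection and using alkali-resistant vessels, strip adsorbed label in 6 M NaOH for 12 hours at 20°C, followed by an hour at 100°C. Rinse under running water overnight, dry, count and deduct inactivated-enzyme blanks.

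Tabulate both rate ratios and differences, and choose a pH where the difference comfortably exceeds the scatter. There, confirm a rising response to 0, 0.4 and 0.8 µg expansin, no product without HTG, persistence in 16.7 mg/mL albumin, and no stimulation on soluble mixed-linkage glucan.

Then score the variants as 100 × (rate with variant − rate with buffer) / (rate with wild type − rate with buffer).

The expected pH pattern rests on limited work with crude proteins, so trust your own scan. Repeat it for any apparently inactive variant, whose response may simply have shifted.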